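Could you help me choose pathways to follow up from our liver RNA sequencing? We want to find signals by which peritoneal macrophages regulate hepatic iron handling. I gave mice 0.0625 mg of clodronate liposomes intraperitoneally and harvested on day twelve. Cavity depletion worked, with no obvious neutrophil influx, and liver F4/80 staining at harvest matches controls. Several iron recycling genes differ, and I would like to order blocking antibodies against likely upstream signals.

Hold the order, because those genes may reflect a new Kupffer population. Your dose reaches the liver and destroys most resident macrophages there, after which recruited cells restore F4/80 staining.

First, compare treated and control livers at one and twelve days. Count all F4/80-high, CD11b-intermediate cells and determine what percentage carry TIM4. An early collapse followed by largely TIM4-negative recovery reveals replacement. Examine omentum too, since it may be partly depleted.

Next, restore purified cavity macrophages to depleted mice and pursue the pathways that normalise. For now, describe your gene list as following depletion in multiple tissues.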